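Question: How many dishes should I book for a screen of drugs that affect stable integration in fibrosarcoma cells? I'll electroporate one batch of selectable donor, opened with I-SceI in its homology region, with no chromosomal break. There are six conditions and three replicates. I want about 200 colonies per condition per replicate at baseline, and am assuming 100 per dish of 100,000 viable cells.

Best answer: Your arithmetic depends on how much already-opened DNA survives delivery. Linear molecules are probably destroyed more readily than circles, which can outweigh the benefit of their ends. With your batch, that would depress every count and let modest drug effects vanish into sampling noise.

In the fibrosarcoma line where yields are known, 100 colonies per dish is what circular donor gives when cleaved intracellularly. Pre-cut donor gives about 35, and is a poor source of targeted clones, should you want those later.

As written, book six dishes per condition per replicate, or 108. To manage with 36, deliver 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI plasmid per 0.8 mL, checking that the drugs don't alter nuclease expression. Either way, pilot the yield first, and add an unselected dish of about 500 cells for each condition.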